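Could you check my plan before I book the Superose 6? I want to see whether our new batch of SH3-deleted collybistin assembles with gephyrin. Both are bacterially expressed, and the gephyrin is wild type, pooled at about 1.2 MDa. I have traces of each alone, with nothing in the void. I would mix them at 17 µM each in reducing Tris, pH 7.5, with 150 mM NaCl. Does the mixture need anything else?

No, go ahead as planned. Plain buffer fails when the gephyrin consists of isolated trimers, which need brain lipids to hold even SH3-deleted collybistin through a column. Your 1.2 MDa pool is the higher-oligomer fraction, and that assembles without lipid. Give the mixture 30 minutes on ice, spin it, and inject the supernatant. Overlay the trace on your individual runs and check the fractions on a gel. A new void peak containing both proteins will show that this batch assembles.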